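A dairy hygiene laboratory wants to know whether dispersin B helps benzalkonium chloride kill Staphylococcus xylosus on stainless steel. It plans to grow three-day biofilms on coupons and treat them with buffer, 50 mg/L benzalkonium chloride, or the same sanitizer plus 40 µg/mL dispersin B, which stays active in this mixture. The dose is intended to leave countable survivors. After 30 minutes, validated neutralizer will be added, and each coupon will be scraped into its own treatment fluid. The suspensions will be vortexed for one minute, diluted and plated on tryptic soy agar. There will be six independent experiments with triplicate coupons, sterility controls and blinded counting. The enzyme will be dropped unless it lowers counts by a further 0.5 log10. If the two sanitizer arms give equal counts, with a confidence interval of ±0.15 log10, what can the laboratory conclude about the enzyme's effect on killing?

A colony can grow from one living cell or from a clump containing many. Plate counts therefore compare survival fairly only when the treatments leave cells in similarly sized clumps, which matters here because one treatment is an enzyme that takes biofilms apart.

Several other explanations for equal counts can be set aside. The enzyme stays active in the sanitizer, and the validated neutralizer prevents killing from continuing after 30 minutes. Scraping each coupon into its own fluid keeps detached cells in the sample, so removal will not be mistaken for death. Provided survivors are countable as intended, there is no detection floor to hide a difference. The interval of ±0.15 log10 is also narrow enough to exclude a 0.5 log10 fall in colony counts.

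Now consider what reaches the agar. Staphylococci grow in clusters, and scraping followed by a minute of vortexing may well leave fragments of biofilm intact. Dispersin B cuts poly-N-acetylglucosamine, so to the extent that this polymer holds the strain together, the enzyme arm should yield smaller clumps and more colonies per surviving cell.

Suppose, for illustration, that sanitizer alone leaves 30,000 living cells in clumps averaging six survivors. That gives 5,000 colony-forming units. Suppose the combination leaves 10,000 living cells in clumps averaging two. That also gives 5,000, although survival has fallen threefold, which is about the effect the laboratory is seeking. Replication and blinding cannot remove this bias, because it would recur in every experiment.

The laboratory can thus be confident that colony counts are similar under this recovery method, but it cannot conclude that the enzyme adds no killing. The enzyme may truly do nothing, or dispersal may conceal a useful effect, and these data cannot say which.

Before applying its rule for dropping the enzyme, the laboratory should run the comparison with every arm brought to the same state of dispersal after neutralization, using a dispersin B treatment followed by mild sonication. It should confirm by microscopy that the arms end up with similar clump sizes, and check that this step does not itself kill cells injured by sanitizer. Equal counts would then be good grounds for dropping the enzyme.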